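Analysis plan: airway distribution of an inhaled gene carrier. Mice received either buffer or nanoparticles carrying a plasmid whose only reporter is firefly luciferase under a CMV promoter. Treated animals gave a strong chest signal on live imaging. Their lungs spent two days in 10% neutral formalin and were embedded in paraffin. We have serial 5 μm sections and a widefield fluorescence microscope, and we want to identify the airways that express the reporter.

We will locate the reporter by immunostaining. Going straight to antibodies can waste time when cells are packed with a fluorescent protein, since TagGFP2 and mScarlet can remain visible in paraffin sections of lung. Such samples deserve a first look after only dewaxing, rehydration and mounting with DAPI. Labs have mixed success with that, so it needs checking against a stained neighboring section.

Our reporter, however, is luciferase. It makes light through an enzymatic reaction with luciferin and has no fluorescence that these filters could detect, however abundant it is. An unstained section would not locate it, so the usual procedure applies.

1. Select treated and buffer-only sections, plus a known luciferase-positive section. Reserve an extra treated section to run without primary antibody.
2. Warm the slides at about 60°C, clear them in xylene, and rehydrate through graded ethanol to water.
3. Perform the antigen retrieval recommended for an anti-luciferase antibody validated on paraffin sections. Let the slides cool, and wash in PBS.
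4. Block for about an hour in normal serum from the secondary antibody's host species.
5. Incubate with the primary antibody overnight at 4°C, at its validated dilution.
6. Wash, apply a fluorescent secondary antibody for about an hour in the dark, and wash again.
7. Mount in antifade medium containing DAPI. Set the exposure just below saturation in the brightest cells, and keep it fixed for all slides.

We will call a cell positive when its staining follows the cell outline and clearly exceeds that of matching structures in both negative controls. If the known positive fails, we will repair the staining procedure before interpreting any blank sample. For each mouse, we will report which airway levels contain positive cells.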